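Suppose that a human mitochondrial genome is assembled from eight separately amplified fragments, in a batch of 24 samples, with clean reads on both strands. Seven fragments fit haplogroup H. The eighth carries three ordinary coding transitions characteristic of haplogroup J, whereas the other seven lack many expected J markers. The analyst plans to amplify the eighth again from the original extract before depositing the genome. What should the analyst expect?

Miscalled bases are the first thought, but clean reads on both strands make them improbable.

The important feature is that the parts had separate histories, and only the dissenting part is to be tried again. A conflict between parts is symmetrical, since either side could be the misplaced one. A repeat on one side can come out perfectly while the error sits on the other.

At 2 points per ordinary coding transition, the conflicts against the better-fitting lineage total 6, which strongly suggests a mosaic. The likeliest result is that the J markers vanish. They will return, however, if the person belongs to J and the seven H fragments are foreign. Taking that as confirmation would put the wrong haplogroup, and mostly the wrong sequence, into the database.

Because the eighth fragment may be the only authentic one, its reproduction cannot validate the genome. The analyst should amplify from the original extract both that entire fragment, including overlaps, and at least one other that distinguishes H from J. If both read H, the eighth is replaced in full. If both read J, the whole genome is resequenced. If they still disagree, contamination or nuclear copies need investigating.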